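The calcium indicator D3cpv is meant to report what healthy neurons are doing. Yet mouse cerebellar interneurons near an injection of its vector can degenerate within two weeks, for unknown reasons. Users who wait the customary three weeks for expression arrive after the usable period has ended.

Fly researchers face a similar difficulty when they silence smell neurons with a warmth-induced toxin gene. Strong induction also injures axons, particularly in young adults, and the altered anatomy can be credited to silence. Both preparations can harm the very cells that the measurement needs.

Our users should bear this in mind with requests like the following.

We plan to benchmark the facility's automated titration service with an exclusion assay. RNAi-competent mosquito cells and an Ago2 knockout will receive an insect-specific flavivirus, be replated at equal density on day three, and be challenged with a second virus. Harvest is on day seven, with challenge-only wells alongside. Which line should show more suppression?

Here again, cells must endure a long exposure and still perform, so accumulating injury can enter the readout. The first virus corresponds to the vector, and the knockout to the vulnerable young flies. Acute infection can severely damage RNAi-deficient cells, starting around days three to four. Expect the knockout to show greater suppression, possibly by orders of magnitude, probably because dying cells are poor hosts. Equal plating and matching challenge-only titres won't reveal this.

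Unlike an induced gene, a replicating virus has no simple dial, so benchmark with competent cells. If you include the knockout, book microscopy and MTT viability readings through day seven for both lines, with first virus alone and with mock. Report infected signal as a percentage of mock beside each titre. Unless viability is comparable, don't even report that Ago2 is unnecessary.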